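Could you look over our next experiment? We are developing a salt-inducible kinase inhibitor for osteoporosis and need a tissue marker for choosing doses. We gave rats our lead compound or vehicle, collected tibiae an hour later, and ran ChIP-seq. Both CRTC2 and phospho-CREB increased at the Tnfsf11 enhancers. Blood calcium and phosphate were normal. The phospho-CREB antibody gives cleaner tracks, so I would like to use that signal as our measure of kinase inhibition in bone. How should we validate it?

First find out whether your compound raises parathyroid hormone (PTH). Inhibiting these kinases should recruit CRTC2 with little phospho-CREB change, whereas PTH increases both. Your marker could therefore be tracking hormone release, even with normal calcium and phosphate. YKL-05-099 can raise PTH in mice, although findings with this drug class vary, so check in your rats.

1. Measure PTH and the gene's other hormonal regulators from 30 minutes to 24 hours, including one and three hours.
2. Compare your lead, injected PTH, matched vehicles, and a structurally unrelated inhibitor that leaves PTH flat in your hands.
3. Time each treatment separately in tibia, because a brief PTH response is easily missed.
4. For both factors, divide treated by vehicle normalized density at each enhancer, checking raw counts for tiny denominators.

Effects common to both inhibitors are probably on-target. If the comparator recruits CRTC2, but phospho-CREB rises only where PTH does, that signal is probably indirect. Confirm by blocking the PTH receptor, and choose doses using CRTC2 if its recruitment persists.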